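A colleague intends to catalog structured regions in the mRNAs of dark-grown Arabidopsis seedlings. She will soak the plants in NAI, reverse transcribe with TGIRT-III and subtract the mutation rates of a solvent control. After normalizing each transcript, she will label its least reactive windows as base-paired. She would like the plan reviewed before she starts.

The labeling step needs support. Adenine, ordinarily a strong SHAPE responder, gains the least signal in this preparation, so A-rich windows could enter the catalog without being paired. The evidence is thin and the reason unknown, so she should examine her own data.

She should first plot unnormalized treated and control rates base by base. If adenine trails, she should check whether it responds at known unpaired, accessible rRNA sites, then rerank the windows without adenines. Approve the plan with those additions, withholding labels that rest solely on adenines unless the unpaired ones respond.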